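When you study tunneling nanotubes in Dictyostelium discoideum, you may reach for latrunculin B to make a nanotube-free control, because the tubes are built on F-actin. In these amoebae it does the opposite. At 10 µM, latrunculin B makes nanotubes more than ten times as common, so expect about a third of cells to be connected instead of a few percent. Most of the increase is gone 30 minutes after washout. Switching to latrunculin A is unlikely to help, since tubes still appear at 5 µM, though that evidence is unquantified imaging.

Microtubules may support the treated tubes, but this rests on images alone. Treated tubes show a faint tubulin signal that untreated ones lack, and you see no tubes when 66 µM nocodazole is given with latrunculin B for an hour. Why their number rises isn't established. Slowed cells may simply break fewer connections. Treated tubes can contain mitochondria and appear to pass material to neighbors, though whether transfer increases isn't established. Whatever the cause, latrunculin B fails as a negative control.

Use 50 µM cytochalasin D instead. It leaves no detectable nanotubes, even when latrunculin B is also present. Whether cells stay healthy at this dose isn't established, so confirm that yours recover. The drug can also affect engulfment and motility, so a drop in cargo transfer does not by itself implicate tubes.

The latrunculin B increase and the cytochalasin D suppression hold for vegetative, LifeAct-expressing AX2 cells in HL5 at 22 °C, with exposures of 20 minutes to an hour. They aren't established for other doses or media, starved or developing cells, or other amoebae. In mammalian cells, latrunculin B usually does suppress nanotubes and remains a reasonable choice, although some cells resist it and migratory immune cells can form more tubes.

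Before relying on the control, compare four DMSO-matched conditions in your strain: vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and both drugs together. Count tubes in live cells, because fixation damages them, and use brightfield or a promptly imaged membrane stain so that scoring does not depend on F-actin. The combined treatment is the telling one, because untreated cells have only about one tube per hundred cells, which is hard to distinguish from zero. Then wash out the drugs and check that cells regain their shape and movement.

If tubes persist or rise with latrunculin B, vanish in both cytochalasin D conditions, and the cells recover, use cytochalasin D as your nanotube-free control. If tubes survive it or the cells fail to recover, change the dose or the inhibitor.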